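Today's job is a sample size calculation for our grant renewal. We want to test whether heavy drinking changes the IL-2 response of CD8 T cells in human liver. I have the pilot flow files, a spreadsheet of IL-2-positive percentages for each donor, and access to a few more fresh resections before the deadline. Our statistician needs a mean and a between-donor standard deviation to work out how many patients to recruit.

Human liver contains true CD8 T cells with surface CD14, apparently acquired from myeloid neighbours, and they are unusually good cytokine producers. Their share is often near a tenth but can approach half. If our pilot excluded CD14-positive events, each donor lost a different amount of response, so both the mean and the standard deviation could be wrong.

I will check the panel first. If CD14 had its own detector, I can regate. If it shared a dump, I need fresh tissue stained with CD14 separately and Fc receptors blocked.

I will select lymphocytes, strict singlets and live CD45-positive, CD19-negative, CD3-positive, CD8-positive cells, then split them by CD14 against a fluorescence-minus-one control. Comparing size, CD45 and T-cell receptor staining will help exclude doublets.

The statistician should get totals, fp + (1 − f)q, where f is the fresh CD14-positive fraction and p and q are the IL-2-positive proportions with and without CD14. Reported frequencies vary between labs, so I will calculate each donor's shortfall, f(p − q), to see whether ours matters.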